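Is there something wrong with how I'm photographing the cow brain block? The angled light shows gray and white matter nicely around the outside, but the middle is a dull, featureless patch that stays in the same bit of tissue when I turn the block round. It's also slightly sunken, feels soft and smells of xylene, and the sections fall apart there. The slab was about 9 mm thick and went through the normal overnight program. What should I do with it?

Your photography is fine. The center is underprocessed, because overnight is too short for 9 mm of brain and wax never replaced the xylene. Stop cutting and reprocess it.

1. Melt off the wax at about 60 °C.
2. If the study allows, split the slab to 4 or 5 mm.
3. Give it three changes of fresh wax under vacuum, 2 to 3 hours each, until the smell goes, then re-embed.
4. If it stays soft or cloudy, water remains. Go back through xylene to absolute ethanol, then forward again, with three changes of several hours each per reagent.

Photograph it first, since it will shrink a little and need realigning. Check any slabs from the same run, and give future ones this thick a two to three day schedule after thorough fixation.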